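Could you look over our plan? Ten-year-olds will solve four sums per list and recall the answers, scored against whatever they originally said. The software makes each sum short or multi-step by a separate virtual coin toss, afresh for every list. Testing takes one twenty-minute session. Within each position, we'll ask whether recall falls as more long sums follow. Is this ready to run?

Most people would worry about miscalculation being counted as forgetting, but you score against the child's own answer, which settles that.

I looked harder at your sorting of unlike items into delay groups, because a group stocked with easier items scores well whatever its delay. Children recall answers to multi-step sums worse, even at the same position, although solving precedes retention. When every list has a fixed mix, long delays go disproportionately to short-sum answers, and forgetting is masked unless that cost is estimated separately.

For this to happen, a sum's length must be related to the lengths after it. Your coin tosses are independent. An answer followed by three long sums is just as likely to come from a long sum as an answer followed by none, so the cost falls equally, on average, on every delay group. Run it as written, and make your comparison within each position.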